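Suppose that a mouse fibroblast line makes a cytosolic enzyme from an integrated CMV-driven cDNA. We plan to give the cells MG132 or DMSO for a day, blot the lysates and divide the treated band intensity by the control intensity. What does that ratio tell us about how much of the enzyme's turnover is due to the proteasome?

Quantify the transgene's mRNA in both conditions before interpreting the ratio. The reason follows from how a band arises.

Let m be the mRNA level, s the translation rate per message and k the total rate constant for protein loss. Then dP/dt = sm − kP, and at steady state P = sm/k. If translation per message is unchanged:

P(drug)/P(DMSO) = [m(drug)/m(DMSO)] × [k(DMSO)/k(drug)].

The usual reading sets the first factor to one. But if the drug halved k and cut m to a quarter, the band would halve despite real stabilisation.

A constitutive promoter doesn't fix m. In chicken LMH cells, 24 hours of 50 µM MG132 lowers CMV-driven serum amyloid A mRNA and depletes the protein in cells and medium. Whether fibroblasts respond similarly is unproven, so run RT-qPCR on DNase-treated RNA from matched wells.

If m holds, the cells are healthy and polyubiquitin accumulates, read the ratio normally. If m falls, set the ratio aside and obtain k from a short chase, fitting P(t) = P(0) × exp(−kt).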